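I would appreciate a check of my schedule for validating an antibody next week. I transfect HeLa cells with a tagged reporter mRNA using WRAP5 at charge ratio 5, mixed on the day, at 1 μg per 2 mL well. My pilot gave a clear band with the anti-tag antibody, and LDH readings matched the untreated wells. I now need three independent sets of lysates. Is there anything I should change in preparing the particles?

Keep mixing them on the day and go ahead next week. Particle age becomes worth adjusting when you need a dose at which fresh WRAP5 complexes damage membranes, such as twice yours. In that case, a month or more of storage at 4 °C after assembly can make them gentler. You are using 1 μg per well, with baseline LDH and enough protein, so waiting has no damage to remove.

For each well, dilute 3 nmol of peptide and 1 μg of mRNA to equal volumes in 5% glucose. Add the RNA to the peptide, let it stand for 30 minutes, and sonicate for five. Give the cells four hours with the particles in serum-free medium, since serum during uptake nearly eliminates expression. Then bring serum to 10% and harvest at 24 hours.

Repeat this on three separate days, retaining untreated and fully lysed wells for your routine LDH check. Run transfected and untreated lysates together, and confirm that the new antibody recognizes the same band as the anti-tag antibody.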